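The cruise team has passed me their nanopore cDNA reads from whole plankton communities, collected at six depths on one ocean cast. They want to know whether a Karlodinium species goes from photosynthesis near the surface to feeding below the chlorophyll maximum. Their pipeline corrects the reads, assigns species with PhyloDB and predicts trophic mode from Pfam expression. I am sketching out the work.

Long reads still enter a species bin by matching a reference. Anything PhyloDB lacks may look unexpressed, so a depth trend could depend on the database just as a seasonal one can. More sequencing wouldn't repair that.

I need a parallel run with EukProt, using identical settings, once I've checked that its Karlodinium sources differ. I'll plot both sets of calls down the water column beside each bin's photosynthesis and digestion totals. A transition counts as a supported prediction only if it appears twice and fits those totals. Otherwise, I'll record it as unresolved.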